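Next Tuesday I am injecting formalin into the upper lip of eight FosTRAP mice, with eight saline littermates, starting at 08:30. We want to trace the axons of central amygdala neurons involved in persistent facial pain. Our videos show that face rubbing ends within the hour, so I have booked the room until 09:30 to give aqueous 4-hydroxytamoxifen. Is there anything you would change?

Move the 4-hydroxytamoxifen to 13:30, five hours after each mouse's lip injection, in both groups. Handling and the needle activate the central amygdala themselves, so dosing at one or even two hours risks tracing those neurons too. By five hours that response has largely faded, while formalin-driven activity outlasts the rubbing. You may lose cells active only in acute pain.

This interval is not a proven optimum. Check it first with both treatments at two and five hours, choosing the delay where formalin stays high and saline resembles mice given only 4-hydroxytamoxifen.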